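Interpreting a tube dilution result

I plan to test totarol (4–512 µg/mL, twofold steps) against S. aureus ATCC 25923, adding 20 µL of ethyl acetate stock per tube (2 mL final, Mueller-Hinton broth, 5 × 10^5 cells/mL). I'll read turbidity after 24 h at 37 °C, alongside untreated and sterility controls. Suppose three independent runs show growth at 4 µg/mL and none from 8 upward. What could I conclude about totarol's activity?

Turbidity measures light scattering, and a culture becomes visibly cloudy at roughly 10^7 cells/mL. The inoculum is well below that, so a clear tube means that substantial multiplication was prevented, whether the cells died or merely stopped dividing.

Ethyl acetate could in principle produce the same clear tube, and the untreated control does not test it. However, every treated tube receives 20 µL in 2 mL, or 1%. If totarol were inert and the solvent responsible, the whole series would be clear, including 4 µg/mL. If both were inert, every tube would grow. Growth at 4 µg/mL shows that the organism tolerates this much solvent, and the change at 8 follows the only ingredient that varies. Ethyl acetate generally needs concentrations of a few percent to stop growth, and some will evaporate during incubation. Slight sensitization of the membrane remains possible, but it is unlikely to shift the endpoint beyond the usual twofold uncertainty.

Totarol is also poorly soluble in water, so precipitate could scatter light in the most concentrated tubes. That would imitate growth and hide inhibition, and it cannot explain a change from cloudy to clear as the dose rises. Haze at 4 µg/mL is not plausibly precipitate when 8 µg/mL is clear. Any compound lost from solution would make the nominal endpoint an underestimate of potency.

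The supported conclusion is that totarol inhibits S. aureus ATCC 25923 with an MIC of 8 µg/mL, about 28 µM, in Mueller-Hinton broth containing 1% ethyl acetate after 24 h at 37 °C. The underlying threshold lies above 4 and at or below 8 µg/mL. A claim of bactericidal activity would additionally require viable counts from the clear tubes.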